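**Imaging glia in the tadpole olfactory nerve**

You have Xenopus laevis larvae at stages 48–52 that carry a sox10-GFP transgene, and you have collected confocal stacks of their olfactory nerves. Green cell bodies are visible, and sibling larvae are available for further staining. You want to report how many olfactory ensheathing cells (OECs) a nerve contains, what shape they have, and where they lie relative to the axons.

**Problem:** In this nerve, sox10-GFP labels only a few round, mostly superficial cells, even after anti-GFP enhancement. Treating them as the OEC population gives far too low a count and the wrong shape and position.

**Cause:** The cause is unknown. The cells may be immature precursors, or the transgene may not follow endogenous Sox10.

**Remedy:** Stain for vimentin to reveal the cells that wrap axon bundles.

1. About three days before fixation, label axons by nasal electroporation of fluorescent dextran.
2. Fix for one hour and cut 300 µm horizontal slices.
3. Incubate in vimentin antibody at 1:250 for two nights at 4°C. Follow with a fluorescent secondary antibody and a nuclear stain.
4. Acquire full-thickness stacks and reslice them at anterior, middle, and posterior levels. Confirm that vimentin-positive processes surround axon-filled spaces.
5. Count nuclei belonging to vimentin-positive cells. Expect roughly 300 fusiform, bipolar cells per nerve, at all depths.
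6. Classify cells by marker, shape, depth, and abundance together. A few dozen flat, fibronectin-positive putative fibroblasts encase the whole nerve, so an outer sleeve need not be glial. A handful of rounded surface macrophages, visible with mpeg1-GFP, resemble the sox10-GFP cells.
7. For complete outlines, electroporate single cells with dextran, because vimentin shows only the cytoskeleton. Expect deeper bipolar cells, along with superficial sheet-like cells whose identity is unconfirmed.
8. Report the green cells separately as "sox10-GFP-positive cells," with an overview, close-ups, and cross-sections.

**Cautions:** Write "putative OECs," since vimentin also labels bulb radial glia and may label fibroblasts. The expected counts rest on little material, the reporter pattern comes from one line, and results from other labs are mixed. Compare both labels in your own pilot stacks, and revalidate them if you change line, stage, or species.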